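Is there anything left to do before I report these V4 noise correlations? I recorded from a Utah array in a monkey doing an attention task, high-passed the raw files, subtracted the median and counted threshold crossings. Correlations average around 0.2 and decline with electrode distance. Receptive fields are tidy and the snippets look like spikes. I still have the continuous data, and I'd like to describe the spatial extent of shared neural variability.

Median subtraction followed by thresholding is standard, but it leaves any background that isn't array-wide. That voltage can drive separate electrodes over threshold together, adding correlation that may also fade with distance. Nice snippets won't reveal it.

Count how often each pair's crossings land within ±0.5 ms. With a partner firing at 40 spikes/s, you'd expect about 4% by chance. If many pairs are well above that, redo detection on whitened voltage.

Take your filtered, median-subtracted live channels X, decompose their covariance as EΛEᵀ, and set W = E(Λ + εI)^(−1/2)Eᵀ, with a tiny stabilizing ε. Find events over 3σ in WX, leave those times out of X, and refit W so that it reflects background only. Apply this version to everything. Try a −6σ threshold, reject deflections past 20σ, and keep the deeper of troughs within 0.2 ms.

This hasn't been widely tested, so compare your distance curves before and after. The extra coincidences should mostly disappear. Match rates if they fall, because missing spikes lowers correlations too.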